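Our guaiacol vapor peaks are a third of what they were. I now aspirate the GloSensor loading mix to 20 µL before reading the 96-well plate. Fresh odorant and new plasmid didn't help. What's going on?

My best bet is the low volume. A thin layer can weaken vapor responses despite the shorter diffusion path, enough to explain your whole drop. Leave 50 µL in every well.

Twenty microliters barely covers a standard well, and the meniscus leaves the center thinnest. The mechanism is uncertain, but aspirating that far could hurt in three ways:

- Cells are drying, osmotically stressed or being stripped off. Look for a damaged center or a bare patch where the tip sits. Pipette gently at the wall and keep the lid on until exposure.
- Substrate is running short. Removing liquid alone doesn't lower its concentration, so this matters mainly if you also rinse or top up with plain buffer. Keep substrate in anything you add back.
- Handling is shifting the baseline, which can shrink normalized peaks. Compare old and new raw counts, and let the covered plate settle for 10 to 15 minutes.

On one plate, compare an undisturbed 50 µL with aspirating to 20 µL and with removing the liquid and immediately returning it. Expose to guaiacol, giving parallel wells forskolin at 10 µM final. If returning the liquid rescues the signal, low volume is responsible. If both aspirated groups suffer, it's the handling.

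If all groups respond poorly to guaiacol but normally to forskolin, try liquid guaiacol. A good response points to vapor delivery, and a poor one to receptor expression. Weak forskolin responses throughout call for fresh substrate and cells.

For routine runs, load in 50 µL from the start in a humidified box and skip the aspiration.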